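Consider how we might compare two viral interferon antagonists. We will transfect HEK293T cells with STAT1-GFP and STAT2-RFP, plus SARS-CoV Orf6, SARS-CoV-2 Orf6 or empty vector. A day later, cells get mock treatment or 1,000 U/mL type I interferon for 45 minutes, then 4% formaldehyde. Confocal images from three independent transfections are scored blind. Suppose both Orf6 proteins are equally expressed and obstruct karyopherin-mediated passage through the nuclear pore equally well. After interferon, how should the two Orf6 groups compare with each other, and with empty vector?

What the microscope records is where GFP and RFP sit, so I need to connect that to STAT import. Interferon causes STAT1 and STAT2 to be phosphorylated and carried into the nucleus with IRF9 by karyopherins. If Orf6 did nothing, all three groups should show nuclear accumulation by 45 minutes, which is ample time at this dose.

Could the tags create an apparent block? Each adds about 27 kDa, but native STAT dimers are already too large to diffuse efficiently through the pore, so tagged and native proteins need the same active transport. Overexpression might saturate phosphorylation or outstrip IRF9, leaving some signal in the cytoplasm. However, the empty-vector cells carry the same reporters. The defect would have to nearly abolish their response to spoil the comparison, which is unlikely for fusions of this kind. Cleaved fluorescent protein could add nuclear background, but that would also appear in mock-treated cells.

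I also wonder what else could give or hide cytoplasmic retention. Failed phosphorylation would look the same, so the images alone would not establish the mechanism, but the pore block is given here. Cells that took up the reporters without Orf6 would respond normally and dilute the effect. Co-transfected plasmids usually enter the same cells, so I expect these to be a minority, and similarly frequent in both Orf6 groups.

After interferon, then, I expect empty-vector cells to show clear nuclear accumulation of STAT1-GFP and STAT2-RFP. Both Orf6 groups should keep the reporters mainly in the cytoplasm, looking much like mock-treated cells, with far fewer nuclear-positive cells and lower nuclear-to-cytoplasmic ratios than empty vector. Given equal expression and equal obstruction, the SARS-CoV and SARS-CoV-2 Orf6 groups should be essentially indistinguishable from each other.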